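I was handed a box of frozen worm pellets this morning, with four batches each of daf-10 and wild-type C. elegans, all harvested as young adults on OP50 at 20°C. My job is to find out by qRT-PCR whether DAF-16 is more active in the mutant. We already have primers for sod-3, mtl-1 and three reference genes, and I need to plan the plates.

In young daf-10 adults, the DAF-16-like signature is mostly repressed genes going down. I should expect flat sod-3 and mtl-1, even though the longevity largely needs daf-16. I will therefore add dod-24, dod-17 and C32H11.4 and average their −ΔΔCt values apart from the induced reporters. They have other regulators, including DAF-12, so I also need daf-10 doubles with daf-16 and daf-12 nulls, each compared with its single null on identical bacteria. I will credit DAF-16 only if removing it shrinks the drop, with a significant two-way ANOVA interaction on ΔCt.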